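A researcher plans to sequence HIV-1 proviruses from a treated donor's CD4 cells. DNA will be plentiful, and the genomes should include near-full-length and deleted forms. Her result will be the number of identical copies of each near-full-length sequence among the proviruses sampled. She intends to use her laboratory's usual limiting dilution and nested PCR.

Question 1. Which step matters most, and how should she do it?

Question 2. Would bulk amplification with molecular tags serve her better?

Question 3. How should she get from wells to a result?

Answer 1. She must dilute the DNA until a positive well usually starts from one provirus. She should run a dilution series in replicate, choose a concentration at which no more than about 30% of wells amplify, and fill her plates at that concentration, including no-template controls. The mean number of amplifiable templates per well is −ln(1 − p), where p is the positive fraction. At 30%, more than four in five positive wells began with a single template. This separation before any copying is what lets her count original molecules.

Answer 2. It would not. Limiting dilution wastes wells when the aim is a catalogue of distinct proviruses and it is chosen only for fear that short products will take over. For that aim, pre-amplified, tagged DNA can go unfractionated through four ten-cycle rounds with bead cleanups, which give enough material for nanopore sequencing and retain bands from 700 bp to 10 kb.

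Her aim, however, is to count identical copies. Pre-amplification gives one template several tags, and merging those duplicates also merges real identical copies within a reaction. Read counts cannot restore the number, because amplification is unequal. Recurrence across independent reactions shows that several copies existed, but limiting dilution counts them better.

Answer 3. She should run outer and nested long-range PCR on each well, examine the products on a gel, and sequence the positives individually. Wells with multiple products or mixed sequences should be excluded. She can then align the near-full-length sequences, group identical ones, and count each accepted well as one copy. Long-range PCR favors short proviruses even in separate wells, so her denominator should be the near-full-length genomes recovered, without treating their share of all products as unbiased. She should go ahead with limiting dilution and report the number of wells for each sequence out of that total.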